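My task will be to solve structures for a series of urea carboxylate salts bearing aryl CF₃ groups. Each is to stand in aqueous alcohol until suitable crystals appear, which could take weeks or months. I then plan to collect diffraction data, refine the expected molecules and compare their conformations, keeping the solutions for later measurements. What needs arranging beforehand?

I need a way to establish what is in each crystal. In one salt of this family, weeks of crystallisation from aqueous ethanol leave COOH where the aryl CF₃ was. That need not hold across my series, but it is reason enough to test each member. My usual response to untidy fluorines is to split and restrain them, which here could bury two oxygens under a respectable disorder model.

So I will reserve some of every starting solid and keep every liquor. At harvest, both go for high-resolution negative electrospray with a washed crystal. The signal to watch for is the parent minus 23.998 Da. Where liquor and crystal disagree, the crystal governs the refinement.

For a crystal containing product, I will remove the terminal atoms, look for a flat group with two peaks roughly 123° apart, and try carboxyl before reviewing protons and charges. Disorder models are for crystals that still contain CF₃. The saved solutions will need purity checks before reuse.

I will book mass spectrometry alongside each diffraction session.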